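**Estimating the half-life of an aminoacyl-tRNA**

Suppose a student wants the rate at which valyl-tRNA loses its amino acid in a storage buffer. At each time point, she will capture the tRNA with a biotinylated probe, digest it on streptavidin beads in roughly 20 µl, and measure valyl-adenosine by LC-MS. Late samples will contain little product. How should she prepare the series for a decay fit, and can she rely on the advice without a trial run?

Holding bead mass and RNA input constant across the series needs no trial. Giving late samples extra beads could shorten the apparent half-life, because doubling beads that already cover the probe cuts signal by about 60% in small digests of *E. coli* phenylalanine tRNA.

That penalty is established for only one tRNA and bead product, so her choice of mass does need testing. She should divide one preparation between just enough rated capacity and twice that, in replicate. She should then use the mass with the higher normalized signal throughout, raising RNA at every time point if more signal is needed.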